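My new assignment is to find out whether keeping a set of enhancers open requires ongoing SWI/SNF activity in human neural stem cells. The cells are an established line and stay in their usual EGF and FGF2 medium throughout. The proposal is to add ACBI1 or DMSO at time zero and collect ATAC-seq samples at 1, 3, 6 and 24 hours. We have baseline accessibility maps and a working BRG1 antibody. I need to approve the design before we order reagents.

Does anything happen at time zero that the degrader has to beat? In a differentiation experiment it would. A cue can launch a brief fate decision while the remodeler, or the chromatin state it maintained, is still there. That is when I would deplete a day ahead and map start and withdrawal times.

These cells remain in their maintenance medium and receive no cue. Adding the compound is itself the event I am following, and any lag will simply appear in the time course. Treating a day earlier would make me miss the first changes, which are the likeliest to be direct.

I will approve the design as proposed. Each collection will have matched DMSO, independent replicate cultures, a viability check and a parallel BRG1 blot. I will compare accessibility with vehicle at each time and line up the changes with protein loss, treating those seen only at 24 hours as possibly indirect. Because ACBI1 removes SMARCA2 and PBRM1 as well, I will describe responsive enhancers as SWI/SNF-dependent.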